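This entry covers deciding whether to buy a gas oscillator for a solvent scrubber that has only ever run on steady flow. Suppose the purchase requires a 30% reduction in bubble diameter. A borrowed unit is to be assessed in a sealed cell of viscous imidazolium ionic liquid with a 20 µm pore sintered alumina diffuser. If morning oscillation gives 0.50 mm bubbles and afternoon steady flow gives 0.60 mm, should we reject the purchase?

1. Set aside the apparent 17% reduction. Oscillation can leave subsequent steady bubbles about a third smaller, concealing half or more of the difference.
2. Drain, clean and completely dry the system, because waiting may not restore it.
3. Record a stable steady diameter before any oscillation, since this represents current operation.
4. Oscillate at equal outlet flow for a fair comparison, and calculate 1 − oscillatory diameter / initial diameter.
5. Log subsequent steady readings separately, because they are not untreated controls.
6. Approve the purchase only if the new reduction reaches 30%.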